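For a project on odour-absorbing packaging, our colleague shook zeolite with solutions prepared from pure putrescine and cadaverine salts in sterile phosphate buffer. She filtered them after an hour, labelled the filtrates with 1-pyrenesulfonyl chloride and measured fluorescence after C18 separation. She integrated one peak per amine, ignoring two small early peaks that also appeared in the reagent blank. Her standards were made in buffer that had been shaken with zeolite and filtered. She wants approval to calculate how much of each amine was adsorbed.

Her integration is sound. Extra peaks need to be collected when this reagent is used on histamine, which can produce three fully labelled forms, including two early ones and one just behind cadaverine. Her solutions, however, were made from pure putrescine and cadaverine, with no source of histamine. Both are linear diamines that give a single product peak. There is nothing to sum, and the early peaks are reagent background, as the blank shows.

She can finish by the normal procedure.

1. Keep labelling conditions the same for filtrates and standards. Suitable conditions are a few hundredfold excess of reagent at about pH 9.6, heated to 60 °C for 15 minutes and followed by a proline quench. Stay below pH 10 to preserve signal.

2. Use excitation at 350 nm and emission near 486 nm, which favours the doubly labelled diamines over compounds carrying one pyrene.

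3. Match each peak to its own standard and apply the usual requirement that neighbouring peaks have a resolution of at least 1.5. Retain one integration window for each amine.

4. Fit area against standard concentration, then convert each sample area by subtracting the intercept and dividing by the slope. Her standards already contain whatever the zeolite releases into the buffer, so they allow for its influence on response. Apply any dilution factor.

5. Check recovery with a separately spiked filtrate. Carry an amine solution without zeolite through shaking and filtration too, so that losses to the tube and filter are not counted as adsorption.

6. Calculate uptake as q = (C₀ − C)V/m, where C₀ is the concentration in that control, C is the concentration after contact with zeolite, V is the solution volume and m is the dry zeolite mass.

Provided those routine checks pass, she can report uptake from the areas she already has, stating the one-hour contact time.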